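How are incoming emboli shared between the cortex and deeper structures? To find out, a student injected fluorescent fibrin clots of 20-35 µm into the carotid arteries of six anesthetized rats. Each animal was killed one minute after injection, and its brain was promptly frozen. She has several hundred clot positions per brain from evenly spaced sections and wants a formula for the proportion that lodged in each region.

Comparing raw counts across rats would confuse regional preference with variation in delivery. A region's expected count is L × p × f, where L is the total lodged, p is its share and f is the fraction sampled. Survival would need its own term after hours, since rats can clear small fibrin clots within a day. These animals died at one minute, so that loss is negligible. Summing over regions gives L × f, and therefore p equals the regional count divided by the total. She should calculate this per rat and average as usual.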